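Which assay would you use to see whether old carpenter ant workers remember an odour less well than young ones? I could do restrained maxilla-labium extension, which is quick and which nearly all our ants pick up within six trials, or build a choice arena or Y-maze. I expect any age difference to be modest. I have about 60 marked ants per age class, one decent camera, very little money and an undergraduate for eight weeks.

I'd use maxilla-labium extension, but make the task harder. It is cheap, already works for you, and depends little on walking ability, which could confound age in a maze. However, six trials that teach nearly every ant could leave both ages at ceiling and hide a modest difference.

- Spend two weeks piloting on unmarked ants. Try two or three rewarded trials, about ten minutes apart, with separate groups tested at 24 and 72 hours. Choose conditions giving roughly 50–60% retention, and dilute the test odour if scores stay high.

- Use the next four weeks for about ten batches of six young and six old ants, matched by colony, leaving two weeks for scoring and mishaps. Standardise sugar deprivation, and house ants unrestrained with a few nestmates in humid boxes between training and testing.

- Test each ant at one delay, presenting the trained and a novel odour three times each, unrewarded and in balanced order. Swap which odour is trained for half the ants.

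- Film the mouthparts close up and score response, latency and duration blind to age, since graded measures can reveal differences that yes/no scores miss.

- Record acquisition, deaths and the sucrose response after testing, so that you can separate forgetting from poor learning or low motivation.

With 60 per age, a single yes/no score reliably detects only a gap of about 25 percentage points, so don't split the marked ants across several conditions. Analyse all presentations in a mixed model accounting for ant, batch and colony, asking whether the trained versus novel difference shrinks with age.

A Y-maze is better if old ants tolerate restraint badly or you care about memory during foraging, but training is slow. My fallback would be a Petri dish arena with the two odours on opposite sides, scoring time near each for two or three minutes. It gives a continuous measure for almost nothing, provided you swap sides and replace the floor paper between ants.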